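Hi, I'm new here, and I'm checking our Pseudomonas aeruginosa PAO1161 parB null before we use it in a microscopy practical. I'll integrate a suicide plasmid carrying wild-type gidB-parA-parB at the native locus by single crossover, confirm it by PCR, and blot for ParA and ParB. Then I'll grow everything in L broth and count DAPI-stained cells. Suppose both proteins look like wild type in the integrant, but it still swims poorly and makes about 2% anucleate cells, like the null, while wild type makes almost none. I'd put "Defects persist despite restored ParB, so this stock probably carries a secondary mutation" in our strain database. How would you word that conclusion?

The inference depends on whether the integrant is equivalent to wild type in everything except a possible mutation elsewhere. A single crossover inserts the entire plasmid and removes nothing. The resulting chromosome therefore carries wild-type parB, the original null allele, duplicated gidB and parA sequences, and the vector backbone, all close to the replication origin. Junction PCR confirms that arrangement, which still differs from a repaired locus.

Expression comes next. Too much or too little ParA or ParB can disturb segregation, but normal blots make a gross imbalance unlikely. They report population averages, however, and do not establish function in each cell or normal expression of neighbouring genes. Any local effect of the original lesion could survive integration, and the backbone and duplication could introduce their own. If the null allele encodes a fragment, that also remains and might escape detection by the antibody.

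The measurements are less suspect. With enough cells counted, 2% anucleate cells is readily distinguished from almost none, and wild type grown and stained alongside controls for medium and handling. Poor swimming provides separate evidence that rescue failed. Neither observation locates the cause, though. Both are expected consequences of a disturbed par system, and a secondary mutation would have to reproduce both at roughly null severity with ParB restored. That is possible, but cannot be called probable while the locus remains abnormal. Separating these explanations requires removing the vector, duplication and null allele.

Record: "Swimming and anucleate-cell defects were not rescued by single-crossover integration of gidB-parA-parB, despite apparently wild-type ParA and ParB levels. The integrant retains the null allele, vector and duplication. Cause unresolved; secondary mutation not established." Interference from the altered locus is a real but unproven risk. Attribute the defects to a secondary mutation only if they persist after a second crossover restores a single, sequence-verified wild-type locus.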